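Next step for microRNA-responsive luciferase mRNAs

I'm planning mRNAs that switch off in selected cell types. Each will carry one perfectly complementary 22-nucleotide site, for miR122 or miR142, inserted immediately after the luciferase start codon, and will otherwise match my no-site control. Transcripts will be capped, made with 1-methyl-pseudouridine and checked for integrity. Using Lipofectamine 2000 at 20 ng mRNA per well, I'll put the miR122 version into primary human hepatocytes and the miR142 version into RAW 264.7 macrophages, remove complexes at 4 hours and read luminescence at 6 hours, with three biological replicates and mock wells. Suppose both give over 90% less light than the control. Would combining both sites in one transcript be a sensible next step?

I first want to know whether these transcripts could make luciferase with no microRNA present. The site sits immediately after the start codon, inside the coding sequence, and 22 nucleotides is seven codons plus one base. With everything else matching the control, ribosomes starting at that AUG will read luciferase in the wrong frame and soon meet a stop codon. Leaky scanning or downstream initiation might give a little active enzyme, but I would expect the frameshift alone to remove well over 90% of the light.

Hepatocytes do have abundant miR122, and macrophages have miR142, so real silencing is plausible. However, I would see the same loss without it, because each construct is tested only in cells where it should be off. Mock wells and integrity checks cannot reveal the problem. Added N-terminal residues or RNA structure near the start could also reduce output, but those effects are probably small beside losing the reading frame.

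So I would not combine the sites yet. The result most likely reflects broken reporters, and two sites would add 44 nucleotides, which is still out of frame. I would rebuild with the sites in the 3′ UTR, or pad each insert to 24 nucleotides and check that it has no in-frame stop codon. I would then compare each with a same-length, seed-mismatched control and test both constructs in both cell types. The miR122 version should stay bright in RAW 264.7 cells and the miR142 version in hepatocytes, while a matching microRNA inhibitor should restore light in the silenced cells. Once each site shows that selectivity, combining them would be sensible.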